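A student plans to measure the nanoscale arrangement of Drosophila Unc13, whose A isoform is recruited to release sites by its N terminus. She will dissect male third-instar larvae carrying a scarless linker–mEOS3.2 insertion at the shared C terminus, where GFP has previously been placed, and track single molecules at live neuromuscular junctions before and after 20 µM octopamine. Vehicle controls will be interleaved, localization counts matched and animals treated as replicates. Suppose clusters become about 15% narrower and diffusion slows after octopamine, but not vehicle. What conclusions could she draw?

The signal begins at the endogenous locus, so expression should remain near normal. Because the C terminus is shared, both Unc13A and Unc13B acquire the label, and their photons cannot be told apart.

The protein must then fold and reach active zones, where a tag could disturb its function or position. However, the insertion is far from the N terminus that recruits Unc13A, has a linker, uses a largely monomeric fluorophore, and occupies a site already used for GFP. The same tag is present before treatment and in vehicle controls. To create the result, it would have to confer a response specifically to octopamine, which is unlikely. Normal baseline transmission would be a useful confirmation.

Only fluorophores that mature, photoconvert and remain in focus become localizations, and the fastest molecules tend to blur or escape tracking. Bleaching also depletes the pool before the second recording. Matched counts and interleaved vehicle controls address sampling, depletion and elapsed time, leaving little reason for these to generate a treatment-specific 15% change. Finally, localizations become cluster widths, which in live tissue include molecular movement during acquisition. Narrowing and slowing may therefore be two expressions of the same increased confinement.

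She could conclude that octopamine reduces Unc13 mobility and makes its distribution at these synapses about 15% more compact. The conclusion applies to the tracked Unc13 population as a whole. Unc13A is a plausible main contributor, but attributing the change to that isoform or its N terminus, or showing that it increases release, would require isoform-specific manipulation and electrophysiology.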